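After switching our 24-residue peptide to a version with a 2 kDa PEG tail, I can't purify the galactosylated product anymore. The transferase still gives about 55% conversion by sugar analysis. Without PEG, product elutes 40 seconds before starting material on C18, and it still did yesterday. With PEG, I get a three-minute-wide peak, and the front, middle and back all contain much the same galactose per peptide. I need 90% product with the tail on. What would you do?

Galactosylate and purify the peptide without PEG, then attach the tail. Ordinary 2 kDa PEG contains many chain lengths, each with its own retention time. That three-minute spread swamps your 40-second shift, so every fraction contains both forms, and a shallower gradient is unlikely to help.

1. Make the peptide with one unique attachment handle, such as a cysteine or azide, and confirm that its glycoform still resolves.
2. Run the transferase and purify on C18 to at least 95%, leaving some margin. Recycle the recovered starting material.
3. Couple at about 1 mM peptide with 1.5 equivalents of PEG reagent. Use maleimide at pH 6.5 to 7 for two hours for a reduced cysteine, or DBCO overnight for an azide.
4. Remove uncoupled peptide on C18, and use ion exchange if free PEG coelutes. Plain PEG barely absorbs UV, so check with barium iodide staining, then repeat your sugar analysis.

If the linkage must stay unchanged, remake the peptide with monodisperse PEG. That should sharpen the peak, but test a little first, because the tail may shrink the separation.

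To rescue your existing batch, desalt it and repeat the reaction with fresh transferase and UDP-galactose, adding alkaline phosphatase to remove inhibitory UDP, provided the peptide isn't phosphorylated. If it stalls below 90%, try a lectin column matched to your galactose linkage.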